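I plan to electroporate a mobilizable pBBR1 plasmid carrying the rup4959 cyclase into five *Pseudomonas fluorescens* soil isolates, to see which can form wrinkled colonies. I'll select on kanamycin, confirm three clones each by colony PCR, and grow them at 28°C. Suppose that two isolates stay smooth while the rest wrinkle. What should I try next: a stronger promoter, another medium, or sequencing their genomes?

All three options take for granted that the gene you delivered still works. Resistance and a PCR band show only that two small parts of a construct are present. When the rest goes unexamined, a fault in the construct is easily mistaken for a trait of the organism. You could write off two isolates as unable to wrinkle, and search their genomes for a defect that lies on the plasmid.

There's a specific reason to look there. In *P. putida*, electroporation has been reported to rearrange pBBR1 plasmids with this insert, while conjugation left them intact. This comes from a single laboratory and has no known explanation, so in your species it's only a suspicion.

To settle it, recover the plasmid from the smooth clones and compare it with your stock by restriction digestion or whole-plasmid sequencing. Grow those clones without kanamycin, find sensitive colonies, and confirm by extraction that the plasmid is gone. Then put the original back by triparental mating with an *E. coli* donor and a pRK600 helper, having checked that no parent grows alone on your selective plates.

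Score at least 50 exconjugants per isolate, since three could miss a mixture of types, and allow at least 48 hours. Uniform wrinkling would suggest that the first plasmid was faulty. Turn to the isolates' own biology only if they remain smooth with a freshly mated, intact plasmid.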